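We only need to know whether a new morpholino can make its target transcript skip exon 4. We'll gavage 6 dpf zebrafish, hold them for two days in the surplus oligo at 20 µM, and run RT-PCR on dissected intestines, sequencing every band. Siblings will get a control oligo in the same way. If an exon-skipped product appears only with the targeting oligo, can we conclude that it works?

The obvious worry is a spurious PCR band, but sequencing will settle that.

Your holding water does leave a reagent in contact with cells that drink avidly, and such cells can acquire an effective dose unaided. At this age, a 20 µM soak alone produces partial knockdown in pinocytic mid-intestinal enterocytes, so some skipping may well come from the bath. That would matter if you were measuring the efficiency of gavage. You are asking only whether the oligo redirects splicing, and skipping shows that by either route.

So yes, you could draw that conclusion. Run the experiment as written, confirm that exon 3 joins exon 5 in the new product, and report the oligo as active.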